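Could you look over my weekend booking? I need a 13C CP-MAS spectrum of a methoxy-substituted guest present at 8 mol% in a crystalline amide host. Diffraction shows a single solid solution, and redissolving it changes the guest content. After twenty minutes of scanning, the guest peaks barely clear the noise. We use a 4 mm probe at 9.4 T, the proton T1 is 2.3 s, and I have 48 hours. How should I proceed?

Treating this as a relaxation problem would put your solid solution at risk for little gain. Dry milling with anhydrous copper(II) chloride earns its place when protons take hundreds or thousands of seconds to recover, making signal averaging impractical. Yours have a T1 of 2.3 s, so ordinary averaging will work.

Leave the powder as it is and set the recycle delay to 1.3 × T1, or 3 s. Your booking allows about 57,000 scans, which should give twelve times the signal-to-noise of your twenty-minute spectrum.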